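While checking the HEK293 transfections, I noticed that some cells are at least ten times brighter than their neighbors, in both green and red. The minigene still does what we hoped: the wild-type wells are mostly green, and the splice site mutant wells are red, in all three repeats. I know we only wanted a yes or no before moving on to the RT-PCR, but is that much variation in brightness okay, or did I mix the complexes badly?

That much variation is normal, and it doesn't suggest that you mixed the complexes badly. Transiently transfected HEK293 cells take up very different amounts of plasmid, and tenfold or even hundredfold differences between neighbors are routine. Both colors rising together is what you'd expect when a cell simply has more copies. Poor mixing would more likely show up as large patches with few transfected cells, or as repeats that disagree.

Your question was whether the mutation switches the color, and it did in all three repeats, so you have your yes. Go ahead with the RT-PCR using the same transfection conditions.

Harvest at 24 to 48 hours, treat the RNA with DNase, and include no-RT and untransfected controls, since leftover plasmid can give a band that looks like unspliced RNA. Use primers in the flanking exons, with at least one specific to the vector so that you don't amplify the endogenous transcript. About 25 cycles is a good starting point, as overcycling distorts the ratio and encourages heteroduplex bands. It's worth sequencing the mutant product, because a splice site mutation can activate a nearby cryptic site, and the color alone may not distinguish that from exon skipping.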